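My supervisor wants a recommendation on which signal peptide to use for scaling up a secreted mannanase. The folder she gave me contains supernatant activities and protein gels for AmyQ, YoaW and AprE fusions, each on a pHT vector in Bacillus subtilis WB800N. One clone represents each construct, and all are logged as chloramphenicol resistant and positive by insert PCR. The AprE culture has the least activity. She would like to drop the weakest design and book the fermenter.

Ranking peptides assumes that the clones carry their genes in the same way, and nothing in this folder establishes that. WB800N has a leftover pBR322 derivative in its chromosome, containing bla, ColE1, a stretch of tetA and neo-interrupted cat. A pHT vector can recombine there, giving a resistant, insert-positive clone with no free plasmid. I could be blaming AprE for low gene dosage. Adding a backbone PCR would be useless, because the host supplies that template itself.

My preference is to rebuild all three in markerless KO7, with wprA deleted if we need to match the protease deletions. If the process must use WB800N, I need verified clones before I compare anything.

First I will streak out the assayed clones and several independent transformants of each design, taking the empty host through all the same tests. PCR across the vector-insert join will identify those with a cassette. A neomycin plate will flag likely replacement of the interrupted cat, although continued resistance clears nobody.

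The recommendation really rests on the next step. After lysozyme treatment (1 mg/mL, 37 °C, 30 minutes), I will make minipreps and run them cut and uncut against the original constructs. A clone qualifies only if it has free plasmid and every expected fragment, and the host lanes have neither. For faint preparations I can transform E. coli and digest several rescued plasmids, though rare excised circles make that less convincing. Excluding an extra integrated copy would take chromosome-vector junction tests or de novo genome assembly.

I will freeze the qualifying clones, repeat the activity measurements with them, and check their plasmids again at harvest and after any later fall in yield.

The yield cost of integration has not been established, and signal peptides really can change secretion severalfold, depending on the protein. If AprE still comes last among verified clones, I will recommend dropping it.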